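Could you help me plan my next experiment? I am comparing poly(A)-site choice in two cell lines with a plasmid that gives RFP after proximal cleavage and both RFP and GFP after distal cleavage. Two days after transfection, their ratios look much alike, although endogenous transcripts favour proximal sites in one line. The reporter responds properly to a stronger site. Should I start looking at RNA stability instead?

First integrate the reporter, because transient transfection can hide differences between lines even when it ranks sites correctly.

Use piggyBac to make three independent pools per line with a doxycycline-inducible version, and likewise with a control lacking the proximal site. Select for about two weeks, induce for 48 hours, and run flow cytometry. Take median log2(RFP/GFP) in RFP-positive cells and subtract each line's control value. Higher scores mean more proximal usage.

Evidence for this remedy is limited, so check whether the direction now matches your endogenous data.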